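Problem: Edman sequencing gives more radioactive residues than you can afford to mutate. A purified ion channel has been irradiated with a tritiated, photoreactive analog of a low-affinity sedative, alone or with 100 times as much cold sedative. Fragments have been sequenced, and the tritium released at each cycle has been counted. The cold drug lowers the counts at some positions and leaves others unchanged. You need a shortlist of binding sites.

A shortlist limited to positions that lose counts may omit real sites, because the probe can outbind the sedative or sit beside it. Give those positions priority, and mark the others unresolved. Repeat labeling across the probe's active range, favoring residues whose counts appear early and level off. Advance unprotected residues with this behavior when structural or functional evidence supports a pocket, then mutate its lining, which may lie one or two helical turns away. Evidence for such omissions comes from one protein, so check that your shortlist retains any established site.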